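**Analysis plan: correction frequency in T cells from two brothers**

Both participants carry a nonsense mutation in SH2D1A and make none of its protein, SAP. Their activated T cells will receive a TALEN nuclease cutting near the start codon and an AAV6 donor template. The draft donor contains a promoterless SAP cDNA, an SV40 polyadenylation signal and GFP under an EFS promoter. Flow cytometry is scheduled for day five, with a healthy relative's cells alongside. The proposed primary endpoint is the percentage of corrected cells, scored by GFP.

The draft donor gives GFP a promoter of its own while leaving SAP dependent on the native one. In patient T cells edited at SH2D1A, this arrangement makes about half the cells green without restoring SAP, so the proposed endpoint would record a failed repair as a success. Suppression of the native promoter is one possible cause, but the amendment below does not depend on it.

The donor will be rebuilt with no internal promoter. Between 850 bp homology arms, it will carry codon-optimised SAP cDNA without its stop codon, P2A, GFP, the WPRE expression element and an SV40 polyadenylation signal. The P2A peptide yields both proteins from one transcript. With AAV6 and this TALEN strategy, the design restores normal SAP levels in nearly half of patient T cells, and the green fraction matches the SAP-positive fraction.

Each brother's cells will be run unedited, with donor alone, and with donor plus TALEN. The primary endpoint will be the SAP-positive percentage by intracellular staining, gated against his unedited cells. We will report it with the GFP percentage and SAP brightness relative to the healthy relative.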